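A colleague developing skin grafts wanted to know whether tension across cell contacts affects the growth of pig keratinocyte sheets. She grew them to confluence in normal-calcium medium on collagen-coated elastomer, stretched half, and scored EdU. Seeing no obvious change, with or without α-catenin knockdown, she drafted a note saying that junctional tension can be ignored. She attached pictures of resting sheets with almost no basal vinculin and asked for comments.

The conclusion is premature. Stretching the elastomer also pulls on matrix contacts, which can drive proliferation through focal adhesion kinase (FAK) and offset restraint from junctions. Pictures taken at rest cannot rule that out, and her knockdown had no net effect to remove.

She should repeat the work with FAK suppressed, above all in the knockdown comparison. This takes stretched and unstretched sheets for vehicle, inhibitor alone, and inhibitor combined with either control or α-catenin knockdown. She can start with 10 µM PF-573228, given two hours ahead and never withdrawn, adjusting it so that cells stay attached and cycling. After six hours at 20% strain, she should label for two hours without releasing the membrane.

Each condition yields a ratio of stretched to unstretched EdU fractions, to be compared on a log scale over four or more independent runs. A drop that emerges with inhibitor and vanishes with α-catenin loss would support junctional restraint.

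Experience elsewhere is inconsistent, and pig skin may behave differently. She should verify by basal phospho-Tyr925 staining that FAK responds to stretch and that her dose blocks the response.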